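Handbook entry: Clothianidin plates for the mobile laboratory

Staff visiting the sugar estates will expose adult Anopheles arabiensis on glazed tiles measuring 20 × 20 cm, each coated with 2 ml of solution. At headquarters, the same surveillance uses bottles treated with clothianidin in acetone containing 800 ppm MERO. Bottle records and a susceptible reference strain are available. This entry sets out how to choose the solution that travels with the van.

Equal doses per area give similar mortality in bottles and on tiles for insecticides in plain acetone, whereas MERO-dependent ones can require roughly 10 to 200 times more on tiles. Copying headquarters' recipe would therefore create false resistance.

1. Begin by raising MERO to 2000 ppm and verifying that it is harmless alone. Clothianidin can become tens of times more potent on tiles with this change, so it must precede calibration.
2. Prepare eight fivefold dilutions in that diluent, starting at 10 mg/ml. At 2 ml over 0.04 m², these span 500 to about 0.006 mg/m². The breadth is necessary because evidence across species is thin.
3. Expose reference mosquitoes for 30 minutes after an hour's drying, and count deaths at 24 hours. Hold these conditions constant, since changes alter mortality.
4. Repeat with intermediate doses and independent coatings, checking for a plateau near 100%, because batches can disagree.
5. Pack a solution delivering double the estimated 99.9% lethal dose, the conventional screening margin.
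6. Test reference mosquitoes and standard bottles alongside estate samples. Reference survival casts doubt on the assay, and only standard tests support formal reporting.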